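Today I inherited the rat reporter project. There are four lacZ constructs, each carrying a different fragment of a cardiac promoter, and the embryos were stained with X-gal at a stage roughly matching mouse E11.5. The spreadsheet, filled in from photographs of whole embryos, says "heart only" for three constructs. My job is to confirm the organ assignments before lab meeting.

I can't confirm "only" from photographs. In mice, convincing whole mounts can conceal liver staining, probably because the liver is blood-rich and immediately below the heart. I haven't seen this established in rats, but the anatomy is similar, so I'll compare sections with the photographs.

I'll cut heart and liver at 5 µm for all four constructs, heart-positive ones first. Xylene could dissolve the blue, so I'll embed using ethanol and then paraffin:alcohol mixtures. Before writing "liver inactive", I need to see unstained liver cells in embryos whose other staining survived processing.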